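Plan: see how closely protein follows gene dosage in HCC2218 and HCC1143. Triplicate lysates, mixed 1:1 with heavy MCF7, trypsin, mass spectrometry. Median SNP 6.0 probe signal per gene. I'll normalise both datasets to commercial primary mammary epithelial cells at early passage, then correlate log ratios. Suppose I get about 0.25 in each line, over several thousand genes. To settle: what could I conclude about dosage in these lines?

I could conclude that protein levels rise with gene dosage in both lines, but that copy number is a weak predictor for any one gene. Over several thousand genes, 0.25 is well beyond chance, even allowing for neighbours sharing a segment. Squared, it accounts for only about 6% of the variance in protein log ratios.

The heavy MCF7 cancels when I divide by the normal cells. Could those cells have gains or losses of their own? To matter, these would have to cover much of the genome in a large share of the culture. Early-passage primary mammary cells are essentially diploid, and scattered abnormal cells would barely move a bulk signal against two heavily rearranged cancer genomes, so the baseline is sound.

The remaining variance reflects transcription, translation, turnover and measurement noise. Most copy number changes are also modest beside the expression differences between cell types. The correlation therefore doesn't measure how strongly dosage is buffered, and individual amplified genes, such as ERBB2 in HCC2218, can still be greatly overexpressed.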